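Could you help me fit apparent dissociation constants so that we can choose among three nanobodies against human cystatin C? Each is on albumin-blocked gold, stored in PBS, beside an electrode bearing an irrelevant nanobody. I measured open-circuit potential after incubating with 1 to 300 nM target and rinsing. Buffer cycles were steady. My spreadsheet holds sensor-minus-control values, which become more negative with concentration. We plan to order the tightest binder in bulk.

Before fitting, plot each electrode's own shift from baseline. Albumin-blocked controls can climb after contact with proteins that rinse off, which buffer cycles cannot reveal. Subtracting that climb would deepen your negative curves and could change the ranking.

If the controls stay within blank scatter throughout, proceed to the fit. Otherwise, repeat the titrations with fresh sensing and control electrodes, all held overnight at 4 °C in 10 nM lysozyme in 1× PBS. Rinse in PBS, incubate for 15 minutes in blank buffer at room temperature, then rinse and record baselines in 0.001× PBS. Give each sample 15 minutes at physiological salt, rinsing and reading identically.

This treatment has been tried on few surfaces, so compare treated and untreated controls across your range. Also check that each candidate still binds target and ignores unrelated proteins. If lysozyme interferes, screen other dilute protein blockers.

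Once the concentration dependence belongs to the sensing electrodes, fit ΔV = ΔVmax × C/(Kd + C), where ΔV is the corrected shift and C is target concentration. Order only after that.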